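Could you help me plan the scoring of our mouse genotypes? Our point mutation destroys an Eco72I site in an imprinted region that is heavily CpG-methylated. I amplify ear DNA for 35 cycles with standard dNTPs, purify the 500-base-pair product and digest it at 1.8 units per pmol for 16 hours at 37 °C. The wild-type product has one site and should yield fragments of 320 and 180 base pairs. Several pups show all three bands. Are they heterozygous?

Yes, provided your digestion control cuts to completion.

Methylation complicates an Eco72I result when the molecules in the digest carry it. At your dose and time, a site methylated on one strand is cut very roughly halfway, and one methylated on both largely survives. However, you are digesting PCR product made with standard dNTPs. Amplification does not copy methyl marks, and the original genomic molecules make up a negligible share of the product. You can score this as an ordinary restriction genotyping assay, with no methylated standards or correction.

1. Amplify known wild-type and heterozygous DNA alongside the pups, adding a homozygous mutant if you have one. Include a reaction without template to reveal contamination.

2. Run a little of each product undigested. You want a single band at 500 base pairs, so that a stray product cannot be mistaken for a digestion fragment.

3. Purify the products and digest similar amounts with one master mix under your existing conditions. Similar loading makes the controls a fair guide to the samples.

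4. Separate the digests on a 2% agarose gel with a ladder. Check the wild-type control first. If full-length product remains, repeat with cleaner DNA or fresh enzyme before scoring.

5. Call pups with only the 320 and 180 bands wild type. Call those with all three bands heterozygous, and those with only the 500 band homozygous mutant.

6. Compare doubtful lanes with the known heterozygote. Its uncut band may be the strongest, partly because wild-type and mutant strands can pair during late cycles and form mismatched sites that resist cutting. Repeat or sequence anything still unclear.

If the controls behave, record your three-band pups as heterozygotes.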